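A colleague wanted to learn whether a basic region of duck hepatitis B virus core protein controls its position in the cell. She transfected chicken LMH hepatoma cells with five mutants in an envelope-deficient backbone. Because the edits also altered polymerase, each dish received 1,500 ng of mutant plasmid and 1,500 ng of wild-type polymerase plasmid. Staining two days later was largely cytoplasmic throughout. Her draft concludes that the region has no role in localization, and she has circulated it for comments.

Polymerase expressed from a separate plasmid tends to keep human hepatitis B core in the cytoplasm, weakening nuclear phenotypes. Recruitment into packaging complexes might explain this, but that is untested. If duck core responds likewise, her equal-mass mixture could have concealed the very shift she was seeking. She should repeat the work as follows before drawing a conclusion.

First, and most importantly, she should bring the polymerase-to-core mass ratio below 1:5. For total DNA T and ratio r, polymerase mass is T × r/(1 + r), giving a ceiling of 500 ng in her 3,000 ng. A sensible start for all constructs is 375 ng polymerase plasmid and 2,625 ng core plasmid.

Second, she should test that dose. The guide comes from one construct in Huh7 cells, lacks a published dose-response curve and may not transfer to an avian system. Holding core constant, she can try 0, 90, 190 and 375 ng polymerase with empty vector as filler, using a mutant that proves nuclear when transfected alone. Declining nuclear signal would favor the lower doses.

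Third, she needs her own wild-type baseline over a few doses and times, because core may be nuclear before much has accumulated. Comparisons should share dose, time and antibody, with a Western blot showing similar expression.

Fourth, each mutant should be run alone, with low-dose polymerase and, if she has one, with a core-deficient helper. Nuclear signal will probably be greatest without a helper. Agreement in direction matters more than identical percentages.

Fifth, she should score about 500 core-positive cells per coded sample as mainly nuclear, mainly cytoplasmic or mixed, in three independent experiments.

Last, she should confirm shifts by fractionation and blotting, although this can be less sensitive than microscopy. Her cytoplasmic assignments stand only if they survive leaving out the added polymerase.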